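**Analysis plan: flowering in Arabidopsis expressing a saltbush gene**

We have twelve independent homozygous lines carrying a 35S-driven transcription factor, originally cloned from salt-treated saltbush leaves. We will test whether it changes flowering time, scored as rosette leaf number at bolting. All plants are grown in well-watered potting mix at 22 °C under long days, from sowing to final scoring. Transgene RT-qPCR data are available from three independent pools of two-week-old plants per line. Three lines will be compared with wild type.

**Line selection.** Expression data must represent the conditions in which the trait develops. They can fail to do so when lines are ranked without stress and then tested under it, because the treatment may deplete a 35S-driven transcript and mask its effect. Here, salt was involved only in obtaining the gene. The plants sampled for RNA and those scored for flowering share the same unstressed conditions, so we will select from the existing measurements.

For each pool, we will calculate ΔCt as transgene Ct minus the mean Ct of two validated reference genes. We will average the pools within each line and advance the three lines with the lowest values.

**Phenotype analysis.** Selected lines and wild type will be randomized within trays. Leaf number will be modeled with genotype as a fixed effect and tray as a block. Each line will be compared with wild type using Dunnett's procedure, and differences will be reported with confidence intervals and expression values. We will attribute a flowering change to the transgene only if independent lines agree in direction.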